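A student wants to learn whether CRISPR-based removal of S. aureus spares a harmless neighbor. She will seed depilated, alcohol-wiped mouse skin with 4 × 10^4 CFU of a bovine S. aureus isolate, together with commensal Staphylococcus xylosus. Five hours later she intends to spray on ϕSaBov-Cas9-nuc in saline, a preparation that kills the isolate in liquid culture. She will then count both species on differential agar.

S. aureus counts on mouse skin depend on how this phage is applied. They show no detectable fall after a plain liquid spray, even at a multiplicity of infection (MOI) of 500, but they do fall when that dose is swabbed on in hydrogel.

**1. What would unchanged commensal counts tell her under the present plan?**

They would say very little, because the target would survive too. She can only show selectivity where S. aureus is being killed. The spray probably fails because it dries, leaving the bacteria too short of water to express Cas9 and its guide, although that explanation remains unconfirmed.

**2. How should she treat and assess the sites?**

Above all, she should mix the phage into Dynarex hydrogel and apply it by swab. An MOI of 500 requires 500 × 4 × 10^4 = 2 × 10^7 particles per site. Controls get non-targeting phage in the same gel, so that effects of gel and rubbing aren't credited to Cas9. At 24 hours she should compare each species with its count in those controls.

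She should also time how long the sites stay moist and compare that with the killing time in broth. If they dry first, more gel or a non-absorbent cover is the first thing to try, with no assurance that either helps.

**3. What if changing the vehicle means costly revalidation of her commensal assay?**

She should first compare buffer left to dry, buffer kept moist and hydrogel on colonized skin, spreading equal doses and volumes identically, each with a non-targeting control. If drying buffer works, she can skip the gel. If only the moist treatments work, either will do, and if only gel works, she needs gel. If nothing works, she should check phage activity and delivery. Without such a cost, she should use swabbed gel from the first mouse.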